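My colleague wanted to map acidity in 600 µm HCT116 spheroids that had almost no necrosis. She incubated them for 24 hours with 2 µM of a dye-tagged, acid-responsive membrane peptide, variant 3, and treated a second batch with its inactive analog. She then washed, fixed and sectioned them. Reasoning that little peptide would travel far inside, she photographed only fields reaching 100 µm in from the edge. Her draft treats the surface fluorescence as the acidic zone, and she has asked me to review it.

The 24-hour incubation is what matters here. It gives pHLIP time to build up in acidic tissue, most likely because inserted molecules are retained. In spheroids this large and healthy, the core should therefore greatly outshine the edge. Her fields stop in the expected trough, roughly 50-100 µm deep, so they would suggest a steady inward decline while missing the rise beyond it. The moderate surface signal is probably adsorption, which the inactive analog should share.

She should return to the slides, choose 5 µm sections through the equator, and image their full width without saturating the middle. After subtracting background, she should plot both peptides against depth in 20 µm bins. If their dyes differ, she can scale the control to match the probe at the rim and then subtract it. The acidic compartment begins where the probe recovers from the trough and the control stays low.

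Support for this shape is limited to one colorectal line. Should her centers prove dim, varying incubation time and spheroid size will help distinguish delivery problems from weak acidification.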